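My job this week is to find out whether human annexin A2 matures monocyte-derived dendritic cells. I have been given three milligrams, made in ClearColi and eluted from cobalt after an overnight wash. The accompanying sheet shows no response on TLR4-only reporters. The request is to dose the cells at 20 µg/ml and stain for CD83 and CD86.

I should treat this with polymyxin B resin first. Despite the negative TLR4 result, bacterial leftovers could raise both markers, and the resin can sharply reduce them. I will pilot 200 µl of washed resin per milligram, mixing for 8 hours at room temperature. Then I will titrate treated against untreated protein at equal concentrations, looking for buffer-level signal at 20 µg/ml. That requires CD14-rich monocytic reporters, since even lipopeptide-sensitive cells can nearly miss these contaminants. Any maturation afterward still needs confirming with mammalian-expressed annexin.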